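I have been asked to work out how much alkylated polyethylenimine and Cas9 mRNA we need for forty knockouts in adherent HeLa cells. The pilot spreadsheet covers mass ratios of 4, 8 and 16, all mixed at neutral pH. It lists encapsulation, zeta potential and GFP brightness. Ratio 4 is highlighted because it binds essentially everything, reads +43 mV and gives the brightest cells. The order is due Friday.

Both quantities depend on the ratio, and nothing here tells me that cells tolerate ratio 4. A lipid-modified polycation can capture all the RNA and carry plenty of charge while still being too scarce to keep particles apart. The brightness could even be a warning, since aggregates probably sink onto the monolayer and increase both delivery and damage. Ratio 16 might be gentler despite containing four times the polymer.

So I need diameters first. I will size all three after our normal complexation time, and again in medium, with a viability plate alongside. If ratio 4 is around a micron, I will remake it at pH 5.4 with identical polymer and RNA amounts, adding buffer-only and polymer-only wells. If the particles shrink and survival improves, aggregation becomes my leading explanation, though acid could have other effects.

Then I will compare editing among the dispersed, well-tolerated preparations, because a large GFP advantage may buy little extra editing. Acidic mixing can cost activity, so I would raise the ratio first. Only then can I multiply total RNA mass by the chosen ratio to get the polymer order.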